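Seeing half the transfer RNA genes missing from a draft genome, I might hastily conclude that the bacterium had lost them. In fact, they sit in repeats longer than the short, unpaired reads, and whole blocks fall out during assembly. More of the same sequencing doesn't restore them.

My other reading was on reptile blood parasites. Primers intended for Hepatozoon favour its relatives when both are present, so a doubly infected lizard can seem to lack Hepatozoon altogether. Each method selectively discards something real and leaves a convincing result.

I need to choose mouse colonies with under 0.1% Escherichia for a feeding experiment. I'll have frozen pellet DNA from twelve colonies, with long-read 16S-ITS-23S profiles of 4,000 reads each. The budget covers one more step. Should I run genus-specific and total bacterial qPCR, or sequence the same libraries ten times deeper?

I'd be selecting on what a method fails to return. Escherichia could be my missing genes or my masked parasite, and deeper sequencing would draw on the same depleted material. I could end up choosing a heavily colonised group of mice.

These long-read profiles can show zero for a genus holding a tenth of the community, while picking it up in other samples. Neither 40,000 reads nor a positive neighbouring colony would cap its abundance. Unlike the two cases above, this has no established cause, and other labs' findings are mixed, so I need to check locally.

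I'll do the qPCR on the same extracts, with different primers, known positives and extraction blanks. I'll validate its limit below 0.1% of 16S copies, choose colonies on that basis, and compare the results with my long-read zeros.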